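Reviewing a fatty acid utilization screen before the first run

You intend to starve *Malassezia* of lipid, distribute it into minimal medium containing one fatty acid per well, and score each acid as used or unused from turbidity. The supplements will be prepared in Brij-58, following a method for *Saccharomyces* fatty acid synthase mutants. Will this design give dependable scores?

It can give false negatives. Under these conditions, *Malassezia* can fail to grow on usable oleic or palmitic acid in Brij-58. The reason is not established, and evidence is sparse outside *M. furfur* on oleic acid.

Supply each acid at 1 mM in 1% Tergitol NP-40, diluted from a warmed, filtered tenfold stock. Reference strains of *M. furfur* and *M. pachydermatis* grow with either acid in this carrier, but not on the carrier alone. Other saturated acids can give less growth than palmitic acid.

Include Tergitol-only wells, since carried-over lipid may produce weak growth, along with a modified Dixon control and cell-free blanks. Follow OD600 for 72 hours at 33°C. Check positives microscopically, as long saturated chains partly aggregate.

Other strains may rank carriers differently. For those, or whenever a negative matters, test 1% Brij, 1% Tergitol and no detergent, each with and without 1 mM oleic acid.

Start the screen in Tergitol, accept only growth above the carrier control, and never score an acid as unusable from one carrier.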